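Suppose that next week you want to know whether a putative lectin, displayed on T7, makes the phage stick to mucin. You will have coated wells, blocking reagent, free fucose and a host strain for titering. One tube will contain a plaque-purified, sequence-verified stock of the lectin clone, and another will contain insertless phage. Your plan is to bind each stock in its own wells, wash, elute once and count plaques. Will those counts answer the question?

Yes, they will. Some of you may be thinking that phage selections on sugars take many rounds, so let us recall when that matters. A fucose-binding T7 clone present at one in 10⁸ needs six or more rounds on mucin to become about a tenth of the pool. Pick plaques after three or four and you will probably miss it. The difficulty there is finding a rare clone among everything else.

Now look at our tubes. Each holds one kind of phage, and each goes into separate wells. The candidate is already the whole of its sample, so nothing has to be enriched. A gain that would leave a rare clone invisible in a library shows up here directly as a difference in titer.

Here is what you do. First, titer both stocks so that you can load equal numbers. Second, prepare replicate mucin-coated wells and block them, along with wells that receive only blocker. Those will tell you whether the phage simply sticks to the blocked plastic. Third, add each stock to both kinds of well and incubate them under identical conditions. Fourth, wash every well the same way, for example six times with Tween-containing buffer and three times without. Fifth, elute, using 100 mM fucose for an hour at 37°C if you expect a fucose binder, and titer the eluates.

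For each well, divide the phage recovered by the phage added. Then divide the candidate's recovery by that of the insertless phage. A ratio reproducibly above one on mucin, without a matching excess on blocker alone, supports mucin binding. If you later want to claim a particular sugar specificity, test the purified protein, because the eluting sugar is not a reliable guide to that.

For the question we asked, go ahead with a single bind, wash and titer experiment.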